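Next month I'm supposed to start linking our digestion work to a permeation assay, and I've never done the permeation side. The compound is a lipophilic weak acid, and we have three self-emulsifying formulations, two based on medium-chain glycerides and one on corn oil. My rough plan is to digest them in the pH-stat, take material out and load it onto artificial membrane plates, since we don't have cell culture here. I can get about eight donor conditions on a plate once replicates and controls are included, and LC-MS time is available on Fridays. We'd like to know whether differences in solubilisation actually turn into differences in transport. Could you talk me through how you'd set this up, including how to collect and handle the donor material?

Your plan is workable. I'd use the eight conditions for each formulation just before adding enzyme and at one digestion time, plus a drug suspension in blank digest and a subsaturated solution. Repeat with three independent digestions.

1. Run a pilot with digested placebos and Lucifer yellow, since bile salts and medium-chain fatty acids can damage membranes. If they leak, dilute all donors equally or try a more tolerant barrier such as PermeaPad.
2. Choose each digestion time by assaying supernatant before enzyme and at 5, 10, 15, 30 and 60 minutes, taking the minimum for the widest contrast. Nearly saturated medium-chain formulations can start highest, as fine droplets stay in the supernatant, then lose drug to dense oil and precipitate within minutes before partly recovering. Without a time course, use about 5 minutes for those and 30 otherwise. Corn oil may behave differently.
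3. Digest equal drug doses at pH 6.5 and 37 °C, staggered to finish close together.
4. Sample while stirring into 5 mM 4-bromophenylboronic acid, matching inhibitor in all controls. Check pH, since drift changes your acid's ionisation.
5. Load whole digest within minutes, with the donor below the membrane so solids don't settle on it. Never chill or freeze donors, as supersaturation won't survive. Spin a parallel aliquot at 37 °C to measure solubilised drug, avoiding any oil just above the pellet, and use supernatant as donor only if solids interfere.
6. Use a pH 7.4 acceptor with 1 to 4% albumin as a sink. Stir at 37 °C, sample at 30, 60, 120 and 240 minutes, then check integrity, donor pH and recovery.
7. Precipitate acceptor samples with acetonitrile containing internal standard, and freeze them for Friday with matrix-matched standards.

Plot early flux against solubilised concentration and against saturation ratio, using solubility measured in each placebo medium. Flux often follows the ratio better, because drug held in droplets and micelles isn't directly available to cross.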